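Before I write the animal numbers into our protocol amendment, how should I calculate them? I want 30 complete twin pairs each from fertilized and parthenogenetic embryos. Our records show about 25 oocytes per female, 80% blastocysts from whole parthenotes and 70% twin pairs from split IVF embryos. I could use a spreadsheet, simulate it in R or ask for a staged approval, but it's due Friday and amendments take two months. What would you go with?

I'd use a spreadsheet and request one staged approval, with a pilot and a maximum covering poor results. Your records lack the twin rate for split parthenotes, and simulation can't supply it. Don't borrow the 80% or the 70%, because split parthenotes can largely fail in KSOM(aa) that supports both those groups. A single-step human IVF medium may do much better, but measure that in your own lab.

1. Estimate separated pairs per female. Assuming 80% become diploid 2-cell embryos and 95% survive splitting, 25 oocytes give 19 pairs. Substitute your own rates if you have them, and allow for any pairs lost in staining and imaging.
2. For IVF, 70% gives about 13 twin pairs per female, so three females suffice on average. Request six to allow three independent runs.
3. For parthenotes, show several scenarios. Reaching 30 pairs takes four females at a 50% twin rate, eight at 20%, 16 at 10% and 32 at 5%.
4. Add a four-female pilot comparing SAGE 1-Step with your usual medium or another IVF medium, using about 25 split parthenotes each from shared activations. State that the lower confidence bound on the better twin rate sets the main allocation, with a minimum of six. Below 5%, you stop and redesign.
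5. Add 15% for poor superovulation and failed runs. Six plus 32 plus four is 42, giving a maximum of 49 females. Include about three sperm donor males, plus any needed for pilot controls.

Write that you will stop once you have 30 pairs per group, grown in the same medium, across at least three runs, and justify why 30 is needed. Ask the committee office today whether the second stage can proceed without further review, and name the alternative media now (G-TL, Global, CSC or GM501) to avoid another two-month wait.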